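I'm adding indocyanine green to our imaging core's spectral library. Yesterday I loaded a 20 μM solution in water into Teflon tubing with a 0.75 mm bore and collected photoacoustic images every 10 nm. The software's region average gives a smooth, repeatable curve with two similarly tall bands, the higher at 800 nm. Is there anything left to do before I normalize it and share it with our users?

Open the cross-sectional image first. This dye clings to Teflon (PTFE) and probably aggregates, which can level its bands and push the peak about 20 nm redward. Normalizing would preserve that distortion.

Repeat the scan with absorbance-matched copper and nickel sulfate in identical tubing. Multiply each background-subtracted, whole-tube spectrum by copper's ratio of cuvette absorbance to photoacoustic signal. If nickel then matches its cuvette curve, while only the dye forms a ring and stays shifted, withhold the entry. Test other tubing until the dye gives a filled disc and reproduces its cuvette spectrum.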